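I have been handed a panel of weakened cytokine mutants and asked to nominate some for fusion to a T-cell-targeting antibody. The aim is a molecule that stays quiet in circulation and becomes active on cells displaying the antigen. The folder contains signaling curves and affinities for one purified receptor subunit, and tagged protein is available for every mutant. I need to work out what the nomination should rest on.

I should pick mutants that barely bind intact cells carrying the complete receptor, yet still signal at high doses. My existing numbers cannot identify them. A feeble agonist may hold on through another subunit, leaving the antibody little to contribute. So I will titrate the antibody-free proteins beside wild type by flow cytometry and subtract receptor-negative background. Because this rule rests on limited IL-12 evidence, I will then check each nominee on antigen-positive cells, dividing the control fusion's EC50 by the targeted fusion's. For normal cell binders, I expect roughly one.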